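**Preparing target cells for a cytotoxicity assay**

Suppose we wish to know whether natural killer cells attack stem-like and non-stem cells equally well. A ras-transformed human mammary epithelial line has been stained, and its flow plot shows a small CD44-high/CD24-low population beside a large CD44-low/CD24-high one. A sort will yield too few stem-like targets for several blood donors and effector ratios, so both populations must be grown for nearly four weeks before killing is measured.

The decisive choice is the combination of medium and surface. Attached cultures in supplemented medium with serum can retain both phenotypes for roughly a month. Serum-free mammosphere medium seems safer because it enriches stem-like cells in suspension, but it does so largely through the death of non-stem cells. On adherent plastic, it allows stem-like cells to generate epithelial CD44-low/CD24-high progeny within a fortnight, and the sorted non-stem population is lost.

1. Sort each population to greater than 99.5% purity.
2. Culture both on adherent plastic in DMEM:F12 (1:1) containing 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Penicillin/streptomycin may be included, but puromycin at 1 µg/mL is suitable only for resistant lines.
3. Measure each population's growth to choose seeding densities and passage intervals, as no optimum is established.
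4. Repeat CD44/CD24 staining every week and on the day of the killing assay, with parental cells defining the gates. Stem-like targets should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. Epithelial islands or increasing CD24 call for a review of the medium before any further sort.
5. Test function separately at 5,000 cells per well in ultralow-attachment 96-well plates. After seven days, dissociate and reseed. Stem-like cells should rebuild spheres, whereas non-stem cells should give only tiny aggregates.

This procedure has a narrow evidence base, and findings differ between laboratories. Serum itself is not proven to be the stabilising ingredient, because the media differ in several ways, and other serum-free formulations might work. Before committing donor cells, grow both populations for 14 days in each candidate medium and compare survival, markers and morphology. This is especially important with another line or primary tumour material.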